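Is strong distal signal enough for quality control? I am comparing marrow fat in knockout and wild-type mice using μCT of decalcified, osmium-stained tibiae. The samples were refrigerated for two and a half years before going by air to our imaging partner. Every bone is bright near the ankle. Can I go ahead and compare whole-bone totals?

No. Bones handled this way can rupture proximally and lose marrow while distal fat stays unchanged, so falsely low totals could conceal a genotype difference. The link to handling is tentative, so check your own scans. Before segmenting, view all cross-sections blind to genotype and flag split cortices with missing or escaping marrow. Within each sex and genotype, compare flagged and intact bones by region, expecting proximal and total deficits only. Use intact bones for your proximal and total results, and retain undamaged distal measurements if that comparison supports it.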